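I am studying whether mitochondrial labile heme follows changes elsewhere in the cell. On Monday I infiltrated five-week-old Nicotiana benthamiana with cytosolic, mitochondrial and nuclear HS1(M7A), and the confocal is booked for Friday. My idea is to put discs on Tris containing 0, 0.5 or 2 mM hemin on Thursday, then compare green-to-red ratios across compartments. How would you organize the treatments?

On Thursday, make your main treatments 5-aminolevulinic acid (0, 0.5, 1 and 2 mM, kept dark) and gabaculine (0, 125, 250 and 500 µM). The first feeds heme synthesis and lowers the ratio, whereas the second restricts synthesis and raises it. Expect responses in mitochondria and cytosol, as in plastids, but almost none in nuclei.

Hemin in plain Tris may change nothing anywhere, most likely because too little enters. That outcome is not universal among labs, so retain one hemin dish as a check. Interpret its mitochondrial readings only if its cytosolic ratio drops against vehicle.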